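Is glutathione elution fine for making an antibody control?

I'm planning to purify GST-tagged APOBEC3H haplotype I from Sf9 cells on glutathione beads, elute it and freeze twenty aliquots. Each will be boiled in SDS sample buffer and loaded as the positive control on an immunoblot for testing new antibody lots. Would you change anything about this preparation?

Your aliquots are going to be boiled for immunoblots, so their enzyme activity is irrelevant. Elution matters when someone wants to measure DNA editing by this Sf9-made fusion, because it is active on glutathione beads and shows no detectable activity in the eluate. That job calls for fresh beads. Your antibodies only need to recognize denatured protein on a membrane, which does not depend on whether it could convert cytosine to uracil beforehand. Elute in the usual way, freeze your twenty aliquots and run the blots as planned.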